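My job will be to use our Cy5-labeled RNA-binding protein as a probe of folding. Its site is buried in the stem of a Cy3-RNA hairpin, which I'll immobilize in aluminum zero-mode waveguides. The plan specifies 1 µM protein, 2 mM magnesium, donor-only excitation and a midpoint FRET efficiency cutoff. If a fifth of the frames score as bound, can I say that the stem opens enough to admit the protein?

That inference assumes that the probe has just one place to settle, although I'm offering it a single target and a comparatively enormous surface. Weak attractions, repeated over enough area, can compete with a proper binding site. This is probably why an enzyme that remodels sugar chains can underperform on cellulose: it is held on the fibres and gets to few chains.

In my wells the protein sticks to the waveguide, and there the consequence is extra light. It raises the acceptor intensity A even though I excite only the donor, while the donor intensity D doesn't move. A/(A + D) climbs regardless, so a permanently closed hairpin could appear to open. That fifth would prove nothing yet.

I need to see the donor drop. I'll correct background and bleed-through, then remove frames where the donor falls all the way to background, since blinks and bleaching would fool the new score too. With D0 as the median of each molecule's upper donor plateau, I'll calculate A × (D − D0)² and threshold each trace separately, above its baseline noise. A hairpin with a nonbinding mutant site, also at 1 µM protein, should give essentially no events. If it does stay quiet while mine shows opposing donor and acceptor steps, I can say that the site becomes accessible.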